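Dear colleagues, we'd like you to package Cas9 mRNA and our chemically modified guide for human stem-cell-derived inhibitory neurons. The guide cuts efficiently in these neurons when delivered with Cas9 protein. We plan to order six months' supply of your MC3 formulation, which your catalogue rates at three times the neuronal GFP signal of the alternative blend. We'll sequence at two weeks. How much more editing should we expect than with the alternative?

A weak guide is ordinarily the first concern, but yours already cuts in these cells.

What gives us pause is that the forecast would carry a performance figure from one payload over to another. Particles needn't handle all RNAs alike, so even an accurate figure may say little about a different load.

Our catalogue number describes one short message. Your experiment depends on a much longer message and a small guide both being functional in each neuron. If you read that number as an editing advantage, you might stock six months of the weaker product and blame the low yield on your cells.

We therefore can't predict how much more editing you would get, or even that it would be more. In human neurons, MC3 can outshine another formulation about fourfold and yet produce under half the indels. The reason hasn't been established, and the evidence is too narrow to promise that the alternative will win for you.

Please start with small lots of both. We'll load them with your two RNAs at 1:1 by mass. Give at least three wells each 125 ng total RNA per 20,000 cells in 100 µL, and include a lower dose in case editing saturates. The ratio of mean indel fractions at two weeks, at matched dose, is the figure you're asking for. Weigh it against viability, and confirm it with a second lot and differentiation before placing the large order.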